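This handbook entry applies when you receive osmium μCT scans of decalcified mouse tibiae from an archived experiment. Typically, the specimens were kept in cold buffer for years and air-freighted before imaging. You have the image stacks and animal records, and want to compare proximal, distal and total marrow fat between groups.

1. Inspect cross-sections blind before contouring, because the proximal cortex may have split and released marrow. Storage and flight are suspected, unproven causes.
2. Mark bones with a breached wall and marrow loss as ruptured, however good their distal staining, because distal fat is typically spared.
3. Compare ruptured and intact bones by region within sex and treatment, to locate the loss.
4. Report proximal and total fat from intact bones, because leakage can mask real effects even after normalisation.
5. Retain undamaged distal regions if the comparison agrees, since they remain informative.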